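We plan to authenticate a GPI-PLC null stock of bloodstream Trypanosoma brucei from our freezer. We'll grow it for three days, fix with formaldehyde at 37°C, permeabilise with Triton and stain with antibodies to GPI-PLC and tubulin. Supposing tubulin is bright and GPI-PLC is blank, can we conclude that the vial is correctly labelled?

You would be inferring absence from one probe in a cross-linked sample, where a concealed target and a missing one can look identical. Some mutant bacterial proteins reach the surface yet won't stain there, probably because refolding hides their antibody sites.

Your target lies under the variant surface glycoprotein coat, and with this protocol wild-type cells would pass as nulls. Tubulin stains regardless, so it gives no warning.

Fixation at 37°C makes GPI-PLC undetectable even after Triton, probably by bonding the coat into a shield. Cool the cells first with five volumes of ice-cold, glucose-containing buffer, wash at 4°C, then fix in 3% paraformaldehyde at 0°C for 10 minutes. Trust a blank only if wild-type cells fixed alongside show the patchy flagellar line.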